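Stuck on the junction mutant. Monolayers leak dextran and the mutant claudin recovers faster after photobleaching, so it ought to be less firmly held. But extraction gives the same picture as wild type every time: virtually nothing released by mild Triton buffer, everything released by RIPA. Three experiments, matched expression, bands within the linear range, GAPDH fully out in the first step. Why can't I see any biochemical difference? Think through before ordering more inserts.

Most likely my two buffers sit on either side of the difference. Mild Triton releases neither protein and RIPA releases both, so a weaker hold would be invisible. GAPDH only shows that the cells were permeabilised. I need a condition that releases about half of wild type.

I'll find it with confluent wild-type cells on plastic, provided the claudin reaches junctions there. Keeping 1% Triton, I'll add 0, 0.05, 0.1, 0.25 or 0.5% deoxycholate in parallel wells, for 15 minutes on ice at fixed volume, then dissolve the residue in SDS buffer and load equal proportions. If nothing reaches halfway, I'll add 0.02 to 0.1% SDS. If the transition is too abrupt, I'll vary extraction time instead. Then I'll compare the mutant at three conditions around the midpoint, scoring the percentage released.

If those curves overlap, the next explanation is that the mutant exchanges faster while remaining in equally insoluble strands, since photobleaching and extraction measure different things. My existing traces may help, because a larger mobile fraction makes a solubility shift more plausible than a shorter half-time alone. I'd then turn to ZO-1 co-immunoprecipitation or blue native PAGE, and stain for junctional breaks that could explain the leak.

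The inserts can wait until I have one informative condition to confirm on filters.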